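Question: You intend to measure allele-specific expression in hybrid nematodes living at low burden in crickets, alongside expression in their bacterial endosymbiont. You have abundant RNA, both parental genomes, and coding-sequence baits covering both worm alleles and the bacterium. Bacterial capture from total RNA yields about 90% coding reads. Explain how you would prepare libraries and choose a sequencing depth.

Model answer: Bias towards one allele is the familiar hazard, but both parents are represented in the baits and references. Less obvious is that the quoted efficiency describes just one of the targets. Pulling out wanted molecules never removes all the others, and how many come along may differ sharply between targets.

The others here are chiefly rRNA. If they persist in the worm data, a depth based on 90% will leave too few reads over informative variants, and real imbalances will be missed.

Such persistence can occur in eukaryotic capture, although its cause is unsettled and some laboratories fare better than others. Total RNA may give only 20-30% countable reads among those mapped to the worm, with low burdens doing worst. Prior poly(A) selection gives about 50%.

I would therefore split the RNA, capturing the worm from a poly(A)-selected portion and the bacterium from an unselected one. I would calculate depth as desired counts / (target-mapped fraction × coding fraction), starting with coding fractions of 0.45 and 0.9 respectively and allowing extra for duplicates. Before scaling up, I would check those values on the least infected cricket, mapping all genomes together and keeping multimappers to reveal rRNA.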